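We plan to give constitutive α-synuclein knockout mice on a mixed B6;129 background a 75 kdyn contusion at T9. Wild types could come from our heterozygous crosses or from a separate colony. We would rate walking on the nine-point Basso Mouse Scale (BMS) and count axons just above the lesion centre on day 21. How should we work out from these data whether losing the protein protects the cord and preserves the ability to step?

Pair the axon counts with blind, drug-free BMS scores on days 7 and 14, using wild-type littermates as controls. The reason follows from what each number records.

A count records surviving tissue, whereas a score records what the animal does with it. In this line after this injury, more axons survive above the lesion centre, yet walking falls about two points below controls. Neither measure can therefore replace the other.

A difference between colonies combines the deletion with genetic background. Littermates control for background, so if they show no gap, ordinary BMS suffices.

If the gap persists, a low score could reflect lost capacity or unused capacity. To expose the latter, score both genotypes, inject the dopamine D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally, and rescore blind after 15 minutes. Calculate gain = score after − score before, note sole stepping (BMS at least 4), and time movement with and without drug to check for general stimulation.

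Knockouts briefly improve and controls do not. Since controls start higher, a dopamine shortage does not follow from that difference. Report the gain as unused capacity, and plot recovery from drug-free scores.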